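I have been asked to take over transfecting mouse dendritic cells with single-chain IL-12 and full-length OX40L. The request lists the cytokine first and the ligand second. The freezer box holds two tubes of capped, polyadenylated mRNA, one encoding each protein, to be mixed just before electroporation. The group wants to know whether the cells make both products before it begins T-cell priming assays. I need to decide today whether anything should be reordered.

A type II ligand paired with a cytokine makes me check how they are encoded. If the ligand follows the secreted protein in one 2A-linked frame, it can nearly disappear from the surface while secretion seems fine, and I would move it to the front.

Here each protein has its own mRNA. No ribosome runs from IL-12 into OX40L, so their order on the request means nothing. I'll mix the existing stocks, electroporate as usual, and measure surface OX40L by flow cytometry and secreted IL-12 by ELISA.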